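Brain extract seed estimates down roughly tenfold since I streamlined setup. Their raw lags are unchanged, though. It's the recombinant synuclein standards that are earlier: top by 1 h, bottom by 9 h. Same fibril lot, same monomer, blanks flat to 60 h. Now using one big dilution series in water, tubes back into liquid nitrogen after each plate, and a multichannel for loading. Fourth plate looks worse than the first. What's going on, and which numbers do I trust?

My best bet is the trips into liquid nitrogen. Recombinant fibrils diluted in water can seed faster after a single freeze and thaw, and faster still after several, with the weakest dilutions gaining most. That fits both the nine hours at the bottom and the worsening across plates, and more potent standards make unchanged extracts read low. Fragmentation may be creating more growing ends for the same mass, though that is unproven.

Carryover is the other suspect. Reusing tips down the series or between multichannel loads also enriches the weakest standards most, and can spare blanks loaded first. Losses to plastic would make them later.

Trust the extracts' raw lags, but none of the new concentrations. Plate one may be usable if its standards hadn't yet been frozen and its curve matches your earlier ones. The slope has changed, so don't simply multiply by ten. If a repeat extract confirms stable performance, use your earlier curves for provisional estimates and rerun anything crucial.

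The effect may vary with the fibril preparation, so confirm it with yours. Take an untouched stock aliquot and run fresh series in your original diluent and in water, changing tips at every step. Alongside, run portions of the water series frozen and thawed once and four times, plus your current tubes. Load the fresh series both ways, with blanks last. Earlier lags after cycling implicate freezing, while a multichannel difference implicates loading. If only the old tubes are early, suspect how they were made.

Meanwhile, return to single-use aliquots of concentrated stock, fresh dilutions in the original diluent, and loading from weakest to strongest with new tips. Don't substitute frozen single-use water dilutions, since even one cycle can shift the curve.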